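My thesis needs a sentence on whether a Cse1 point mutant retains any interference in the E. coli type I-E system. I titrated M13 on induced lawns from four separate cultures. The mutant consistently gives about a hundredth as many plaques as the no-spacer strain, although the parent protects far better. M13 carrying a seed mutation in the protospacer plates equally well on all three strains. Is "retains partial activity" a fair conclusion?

It is fair, and your existing plates support it. The time to worry about plaque data is when a mutant looks just like the no-spacer strain. Weak defence can vanish from that readout, probably because a plaque develops over many infection cycles, and you would then need a plasmid transformation test before calling the mutant inactive.

Your mutant reduces plaquing about a hundredfold, so its activity has plainly not been hidden. The seed-mutant phage plates normally, which shows that the reduction depends on target recognition and rules out an unhealthy lawn or poor infection as the explanation. A more sensitive assay is unnecessary for an effect you already see reproducibly.

Analyse the titres in the ordinary way. For each culture, divide the titre on the mutant by the matching no-spacer titre and take log10. Report the mean and confidence interval beside the parent and escape-phage values. Then write that the mutant retains sequence-specific interference, with weaker phage protection than the parent. Avoid converting the plating ratio into a percentage of biochemical activity, since the two need not be proportional.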